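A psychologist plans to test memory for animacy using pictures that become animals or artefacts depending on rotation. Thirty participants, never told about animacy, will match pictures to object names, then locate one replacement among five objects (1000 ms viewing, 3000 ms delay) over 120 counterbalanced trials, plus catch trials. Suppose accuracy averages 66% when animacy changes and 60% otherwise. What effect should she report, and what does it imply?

The same picture serves as an animal or an artefact depending on its rotation, so shape and texture are largely controlled and the effect rests on how participants identify it. That makes the naming task worth considering: could it create the advantage? To do so, it would have to draw attention to the animal–artefact boundary or make replacements across that boundary more distinctive. However, animacy is never mentioned, both kinds of object are named, and the same counterbalanced pictures appear in both conditions. Any help from familiarity or verbal labels applies to both, since a replacement has a new name either way. Naming simply ensures that people recognise the intended objects, as they would ordinary ones.

She should report an advantage of 6 percentage points for animacy changes (66% versus 60%, with chance at 20%), with a confidence interval and paired test across the 30 participants. If statistically reliable, it implies that working memory for recognised objects carries their animacy, even when the task never asks for it and low-level appearance is controlled.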